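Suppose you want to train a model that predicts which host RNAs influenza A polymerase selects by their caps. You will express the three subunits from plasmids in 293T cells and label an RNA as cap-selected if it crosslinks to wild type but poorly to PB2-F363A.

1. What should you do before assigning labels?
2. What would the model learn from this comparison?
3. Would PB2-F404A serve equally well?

1. Blot purified wild-type and mutant complexes for both PB2 and serine-5-phosphorylated RNA polymerase II (Pol II).

2. It might learn proximity to Pol II. In 293T cells, for one strain at least, F363A assembles normally yet loses most Pol II association and moves roughly four times faster.

3. F404A preserves that association and normal mobility, but still drives cap-dependent reporter expression in another strain. Assign labels only with a mutant that passes both blots and is defective in your own direct cap-binding assay and minigenome reporter.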